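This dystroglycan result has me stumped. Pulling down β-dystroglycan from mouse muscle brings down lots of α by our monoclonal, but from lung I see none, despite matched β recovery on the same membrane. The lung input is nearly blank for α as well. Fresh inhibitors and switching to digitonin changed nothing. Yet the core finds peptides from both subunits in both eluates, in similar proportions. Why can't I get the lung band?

Your monoclonal probably can't see the lung form of α-dystroglycan. The common clones, IIH6 and VIA4-1, depend on its glycosylation, with IIH6 recognizing matriglycan, the laminin-binding chain made by LARGE1. That modification varies greatly between tissues and is abundant in muscle. Similar peptide proportions say that α is present and coming down with β in both, while the nearly blank input points to detection. Your pull-down is working, so I'd stop changing the lysis conditions.

Check the clone, then blot both inputs and eluates with an antibody against the α core protein that is validated in mouse. Use a gradient gel and keep the whole membrane, because less glycosylated α runs below the roughly 156 kDa muscle form, possibly around 100–120 kDa or lower. Check the immunogen before ordering, since furin removes the N-terminal domain and antibodies against it will miss the mature protein. Include a control IgG pull-down to identify antibody bands. A smaller lung band seen only with the core antibody would largely settle it.

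A laminin overlay on a duplicate blot, with about 1 mM calcium and an EDTA control, will tell you whether the difference is functional. Weak binding despite plenty of core protein would support less matriglycan in lung. To catch a small glycosylated population, load five to ten times more lung eluate and expose it apart from the muscle lanes. Be cautious with wheat germ agglutinin enrichment here, as it also selects by glycosylation.

If your monoclonal turns out to recognize a peptide, the less likely explanation is that lung glycans mask its epitope. Try an antibody to another region, or treat the eluate with sialidase and O-glycosidase, which removes only some of the O-glycans. PNGase F won't remove those or matriglycan.

Core antibodies can be temperamental, so if none works, ask the facility to analyze gel slices from both eluates. That will give you the approximate size of lung α without needing an antibody.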